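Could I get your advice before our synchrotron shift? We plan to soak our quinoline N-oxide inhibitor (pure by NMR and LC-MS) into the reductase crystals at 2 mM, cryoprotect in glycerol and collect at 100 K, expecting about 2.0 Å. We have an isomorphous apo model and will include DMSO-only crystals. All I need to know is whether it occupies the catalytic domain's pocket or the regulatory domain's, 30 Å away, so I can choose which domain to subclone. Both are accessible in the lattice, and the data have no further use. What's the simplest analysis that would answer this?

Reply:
Your answer will come from where extra density appears, so what matters is whether anything could put a peak in the wrong pocket or erase it from the right one.

The N-oxide deserves a thought, because X-ray-generated electrons could cleave its N–O bond even at 100 K. That would matter if you were interpreting the oxygen's contacts, but the quinoline ring supplies most of the density and cannot travel 30 Å through a vitrified crystal. Reduction by the enzyme during the soak would happen while the compound can still move, but sustained turnover needs an electron donor, and you describe none. I wouldn't spend time establishing its chemical state.

Glycerol and DMSO can both settle into pockets and resemble part of a small ligand. Your DMSO-only crystals, cryoprotected the same way, account for that. Displacing solvent may weaken part of the difference peak, but at 2.0 Å a flat, fused ring system should still be recognisable.

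Then there is concentration. Occupancy levels off as a site fills, so at 2 mM a weak secondary site could look as convincing as a tight one. That only creates ambiguity if both pockets light up, which the map itself will reveal. Since both are accessible, density in just one is good evidence of preference. If both were filled, peak height alone would not justify choosing between them.

I would calculate an isomorphous difference map, using soaked minus DMSO-only amplitudes and phases from your apo model after rigid-body refinement. Index the datasets consistently, scale them together and inspect both pockets at about three sigma, looking for a connected, quinoline-sized positive feature that stands well above the noise elsewhere. If soaking shifts the cell too much for subtraction, the ordinary Fo−Fc map after a quick refinement does the same job. You don't need ligand restraints or a finished structure. Provided the soak takes, I'm confident this will locate the compound, and you can subclone whichever domain holds it.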